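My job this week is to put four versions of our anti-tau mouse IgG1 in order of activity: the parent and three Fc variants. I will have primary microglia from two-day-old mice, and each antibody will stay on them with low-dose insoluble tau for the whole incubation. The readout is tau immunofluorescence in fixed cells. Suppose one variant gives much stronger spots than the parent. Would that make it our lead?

No, it might have lost Fcγ receptor engagement. Active IgG1 antibodies dim these cells, and for one antibody, losing that engagement is known to give around double the staining seen without anti-tau antibody. I only see what remains after entry and loss, so chasing strong spots could promote a broken variant.

I'll run the complexes with and without anti-CD16/CD32 first. If blocking the receptors brightens the parent's wells, brightness points the wrong way. Then I'll express every version against its own preparation's isotype control and nominate whichever gives the deepest net lowering.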